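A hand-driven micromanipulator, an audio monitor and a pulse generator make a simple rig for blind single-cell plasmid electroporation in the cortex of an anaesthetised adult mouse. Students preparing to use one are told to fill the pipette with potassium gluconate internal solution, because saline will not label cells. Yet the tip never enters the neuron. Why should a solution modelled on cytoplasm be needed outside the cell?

The effect is established, but its cause is unsettled. In blind electroporation of mouse cortex, pipettes containing saline or ACSF detect neurons and fail to label them, while those containing internal solution yield labelled neurons. Turning the manipulator by hand instead of by robot does not change what the cell is exposed to.

Although the tip stays outside, the pulses briefly make the membrane permeable to the fluid around it. Saline and ACSF differ sharply from the potassium-rich cytoplasm, and one possible explanation is that mouse neurons tolerate the disturbed ion gradients poorly. The solutions also differ in conductivity, buffering and nucleotides, any of which could be responsible instead. The complete recipe covers all these possibilities, which simply adding potassium to saline would not.

Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Add plasmid to 0.1–0.2 µg/µl and Alexa-594 to 250 µg/ml. Pass the mixture through a 0.2 µm filter and load it into every pipette used on the manual rig.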